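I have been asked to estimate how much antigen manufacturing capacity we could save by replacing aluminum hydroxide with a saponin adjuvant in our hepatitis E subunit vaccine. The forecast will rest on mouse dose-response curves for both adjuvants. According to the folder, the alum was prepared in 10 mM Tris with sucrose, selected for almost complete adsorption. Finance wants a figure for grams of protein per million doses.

I would normally divide the doses giving equal responses, but that could credit the saponin for a weak comparator. This alum has almost no salt, and such preparations can immunize poorly despite excellent binding. My savings factor might be inflated by something like tenfold, although the evidence is slim. Before forecasting, I will request alum with 140 mM final NaCl, with adsorption and epitopes rechecked. It should run beside both existing formulations at three antigen doses spanning a hundredfold range, with aluminum fixed. Whichever alum raises better antibody responses becomes my baseline.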